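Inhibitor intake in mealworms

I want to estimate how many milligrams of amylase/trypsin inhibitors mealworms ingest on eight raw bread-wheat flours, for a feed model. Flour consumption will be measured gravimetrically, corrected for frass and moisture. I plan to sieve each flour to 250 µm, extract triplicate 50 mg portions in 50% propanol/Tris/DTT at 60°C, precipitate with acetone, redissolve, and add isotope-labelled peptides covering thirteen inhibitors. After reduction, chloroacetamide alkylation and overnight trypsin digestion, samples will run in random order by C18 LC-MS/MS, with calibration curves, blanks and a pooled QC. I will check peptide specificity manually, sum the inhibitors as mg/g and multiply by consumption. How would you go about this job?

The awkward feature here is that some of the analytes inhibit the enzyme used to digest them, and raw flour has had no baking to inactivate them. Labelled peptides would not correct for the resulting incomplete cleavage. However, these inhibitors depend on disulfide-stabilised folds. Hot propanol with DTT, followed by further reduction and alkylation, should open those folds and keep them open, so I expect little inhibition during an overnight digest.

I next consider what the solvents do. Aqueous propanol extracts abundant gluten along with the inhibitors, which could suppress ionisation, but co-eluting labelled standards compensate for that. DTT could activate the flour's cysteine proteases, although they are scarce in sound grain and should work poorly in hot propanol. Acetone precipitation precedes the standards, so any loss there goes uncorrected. The same is true of inhibitor that never leaves the flour, so is this the right extraction for these proteins? Hot reducing propanol is suited to gluten, which I do not need to measure. The inhibitors are small, salt-soluble proteins making up only a few percent of flour protein, so even an excellent bulk yield would say little about them. They could remain in the residue, stay in the acetone supernatant or be trapped in a gluten pellet that redissolves poorly.

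Each of those losses lowers the result while the calibration curves and pooled QC still look good. The feed model needs absolute milligrams, so it would inherit the whole shortfall. Losses may also differ among inhibitors, which makes one correction factor unsafe across eight flours. Since the flour is raw, a mild aqueous buffer should dissolve the targets, leave most gluten behind and make precipitation unnecessary.

I would extract each 50 mg portion twice with 0.5 mL of 50 mM ammonium bicarbonate for 30 minutes at room temperature, dry the pooled supernatants, and continue with redissolution, standards and digestion as planned. Extraction results are mixed between laboratories, so I would first run two contrasting flours through both workflows and compare each inhibitor before calculating intakes.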